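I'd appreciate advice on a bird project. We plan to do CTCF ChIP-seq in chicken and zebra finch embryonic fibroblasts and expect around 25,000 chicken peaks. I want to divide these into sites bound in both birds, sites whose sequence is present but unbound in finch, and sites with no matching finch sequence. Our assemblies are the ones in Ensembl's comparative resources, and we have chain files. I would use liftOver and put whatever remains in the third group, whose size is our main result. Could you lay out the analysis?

Your main result would consist entirely of peaks that one tool failed to place. Pairwise chains and an independently built multispecies alignment can miss different peaks, so some of that third group might have matching finch sequence. I would proceed as follows.

1. Obtain the Ensembl EPO alignment containing both birds, and confirm that its assemblies match your peaks and chains.
2. Run liftOver from chicken to finch with minMatch set to 0.1, so that 10% of a peak's bases must map.
3. Query the same peaks against EPO. Accept a peak if at least one base aligns to a finch base. Alignment to a gap does not count.
4. Check the added placements, since some could be matches to paralogs or repeats. Take a few hundred liftOver failures and some successes, and require 10% aligned in both sources. Compare the flanking genes in the two birds, and see whether peaks placed twice land in the same spot.
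5. Keep the union if many failures map with matching neighbors and the shared placements agree. Keep liftOver alone if few map. If locations conflict or gene order breaks, try a tighter cutoff first. If you cannot do this check, use the union and mark single-source placements as uncertain.
6. With the union, call a peak alignable when either source places it. Put it in your first group if its mapped region overlaps a finch CTCF peak by at least one base, and in your second group otherwise.
7. Reserve the third group for peaks that both sources fail to place.

Count the liftOver successes as A, the EPO successes as B, the shared successes as C, and all chicken peaks as N. Report 1 − (A + B − C)/N as your main result, together with the assemblies, alignment release and cutoffs.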